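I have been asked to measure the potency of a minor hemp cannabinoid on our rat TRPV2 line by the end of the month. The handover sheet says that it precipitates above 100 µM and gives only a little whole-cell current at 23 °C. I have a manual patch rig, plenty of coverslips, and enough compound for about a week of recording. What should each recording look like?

I cannot raise the dose, so I must make the channel more responsive. One heat activation should fix the size of the current. Speed is another matter: if I cool back to 23 °C, I could wait minutes and still be measuring unfinished responses. I therefore have to record warm as well. Priming with 2-APB would be easier, but I cannot assume it replaces heat.

My sequence, on one cell per coverslip in calcium-free solutions, will be as follows.

1. I break in, hold at −70 mV, and run a single drug-free ramp to about 60 °C at 5 °C/s, watching for activation near 55 °C.
2. I settle at 42 °C, stay there, and collect baseline voltage ramps.
3. I apply 10, 30, 60 and 100 µM, advancing only when the current flattens.
4. I subtract the warm baseline and fit the Hill equation separately at −100 and +100 mV.

Vehicle and untransfected controls get identical heating. Support for this approach rests on one agonist and few cells, so my pilot must confirm the plateaus. If the curve still rises steeply at 100 µM, I will call the EC50 unresolved.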